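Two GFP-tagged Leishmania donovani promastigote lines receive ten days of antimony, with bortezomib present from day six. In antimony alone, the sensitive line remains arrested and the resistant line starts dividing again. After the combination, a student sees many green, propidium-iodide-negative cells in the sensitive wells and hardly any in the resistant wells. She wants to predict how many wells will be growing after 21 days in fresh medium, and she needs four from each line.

Start with what makes a well recover. Suppose it holds N intact cells, each with probability q of founding a population detectable by day 21. In a simple model where cells act independently, the well recovers with probability

p = 1 − (1 − q)^N ≈ 1 − exp(−Nq).

Staining estimates N but does not measure q, because an arrested cell can keep its membrane and GFP while permanently unable to divide. If q is tiny, a crowded well usually fails. If q is large, a barely detectable population usually succeeds. Ranking by N can therefore reverse the ranking by p, and p must be measured directly.

1. Treat m independent wells per line, dose and schedule, with antimony-only controls. Record absolute viable counts, since normalizing hides baseline differences.
2. Wash the cells and search weekly for motile, multiplying promastigotes. Verify that controls regrow and positives survive passage.
3. Each well either recovers by day 21 or does not, so the number recovered, r, is binomial. Estimate p as r/m, with an exact binomial interval.
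4. Among n new wells, the chance of at least four recoveries is 1 − Σ C(n, j) p^j (1 − p)^(n − j), summed over j from 0 to 3. Increase n until this reaches the required confidence.
5. Lacking a pilot, provisionally use 0.20–0.25 for the sensitive line and 0.9 for the resistant line. For 90% confidence, p = 0.25 requires 25 wells, p = 0.20 requires 32, and p = 0.9 requires five. Sixteen wells at p = 0.25 give four on average but succeed only about 60% of the time.
6. Because p depends on the deadline, keep negative wells longer and report the last day observed.

The provisional rates have little evidence behind them, so test lower values and replace them with pilot estimates. They cannot be credited to resistance alone or carried over to other drugs or intracellular amastigotes.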